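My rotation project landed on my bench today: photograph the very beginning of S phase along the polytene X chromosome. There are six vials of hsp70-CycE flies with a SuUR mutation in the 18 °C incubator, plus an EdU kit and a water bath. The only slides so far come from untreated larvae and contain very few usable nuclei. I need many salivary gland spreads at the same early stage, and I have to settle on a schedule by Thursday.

Each spread records where one nucleus was copying DNA during a brief EdU exposure. Heat induces Cyclin E, Cyclin E triggers S phase, and the pattern reflects how long ago that nucleus started. Matching pictures therefore require matching start times.

My reflex would be 37 °C, but that makes entry slow and ragged, probably because cells escape the heat-induced transcription block at different rates. Waiting longer would just give me labeled nuclei of mixed stages. I'll use 35 °C for half an hour, so they start within roughly 20 minutes of one another.

I'll take larvae on the verge of pupating, when natural replication has mostly ceased. After heating, they'll rest at room temperature for 70 minutes for the first entrants, or 90 for nearly all. Then I'll dissect, give 7–10 minutes of 4 µM EdU in PBS, and fix straight away.

This isn't a proven optimum, so I'll first sample every ten minutes between 60 and 100, with matched unheated controls, looking for bright puffs and unlabeled compact bands.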